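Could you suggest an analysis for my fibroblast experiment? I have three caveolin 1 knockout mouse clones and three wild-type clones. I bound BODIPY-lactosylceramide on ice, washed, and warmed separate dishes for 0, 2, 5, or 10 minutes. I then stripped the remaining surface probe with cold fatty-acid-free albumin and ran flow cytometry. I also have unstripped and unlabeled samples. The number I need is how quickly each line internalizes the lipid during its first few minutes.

Early uptake of this lipid probably reflects mostly routes other than caveolae, which bud slowly. That is why a short pulse can miss the sorting defect of knockouts, and why testing for it takes 5 µM probe for 3 hours at 37 °C plus a 1-hour chase. You are asking for the initial rate, however, so your short time course is appropriate. Hours of loading would blend entry, recycling, and retention.

1. Subtract the unlabeled background from every sample.
2. Subtract the stripped zero-minute signal from each stripped, warmed sample.
3. Divide by the unstripped zero-minute signal to obtain the fraction of bound probe internalized.
4. Fit a slope over the early, linear portion for each clone.
5. Compare slopes between genotypes, treating clones as replicates and reporting a confidence interval.

Similar slopes would be unsurprising, and you can report them as similar initial uptake without making a claim about later sorting. Laboratories have had mixed results with caveolin loss, so check your answer by repeating the time course on another day.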